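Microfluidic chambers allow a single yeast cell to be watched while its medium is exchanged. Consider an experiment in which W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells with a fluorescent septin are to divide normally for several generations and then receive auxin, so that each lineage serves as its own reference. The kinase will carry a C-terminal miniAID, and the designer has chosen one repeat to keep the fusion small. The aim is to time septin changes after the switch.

Precise control of the medium cannot provide those normal generations, because the fusion is lethal without any inducer. In this background, one repeat and three repeats both leave the impaired kinase unable to sustain life.

Begin by crossing in CDC14-TAB6-1 and sequencing it. This dominant allele eases the escape of Cdc14 from the nucleolus, a step Dbf2 normally promotes. Then add 3×miniAID-kanMX, select on YPD with G418 at 25°C, and verify the dbf2-2 mutations. Before loading a chamber, spot clones at 30°C. They should grow on YPD and on 2% raffinose with 1% galactose, but cease proliferating when that galactose medium includes 0.1–0.25 mM auxin. Use a western time course to estimate when the protein disappears.

Run the untagged CDC14-TAB6-1 parent in a neighbouring chamber with the same temperature and medium changes, and compare cells at equivalent stages. Depleted cells can still split septin rings and rebud, so neither event shows that degradation failed. Score lysis as well, and measure DNA content in a parallel culture.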